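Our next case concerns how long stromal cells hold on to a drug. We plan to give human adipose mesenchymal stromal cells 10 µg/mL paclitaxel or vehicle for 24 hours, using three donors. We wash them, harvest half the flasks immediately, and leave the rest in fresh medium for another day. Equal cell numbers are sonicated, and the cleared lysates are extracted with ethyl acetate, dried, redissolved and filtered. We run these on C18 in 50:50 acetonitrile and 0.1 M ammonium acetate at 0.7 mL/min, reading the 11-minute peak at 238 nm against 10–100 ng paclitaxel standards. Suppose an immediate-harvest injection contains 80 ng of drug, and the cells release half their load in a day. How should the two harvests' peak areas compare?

Halving an 80 ng load leaves 40 ng, and both amounts lie within the standards, where area should be proportional to mass. A misleading ratio would therefore require extra signal or unequal recovery.

Cellular compounds could co-elute and absorb at 238 nm. A background equivalent to 20 ng would shift the ratio from 0.50 to 0.60, but it would also be obvious in the vehicle extracts. Escaping that control would require an abundant, drug-induced compound with the same retention time, which is unlikely.

What neither vehicle extracts nor standards can reveal is drug lost during preparation, for example in the discarded pellet or on the filter. However, proportional losses cancel between identically processed harvests. Recovery would have to fall by a fifth at the second harvest just to move the ratio to 0.40. With equal cell numbers, the same sonication and only a twofold difference in load, a larger disparity is unlikely, although absolute content could be underestimated.

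The later harvest should therefore give about half the 11-minute peak area of the immediate harvest, corresponding to roughly 40 ng against 80 ng per injection.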